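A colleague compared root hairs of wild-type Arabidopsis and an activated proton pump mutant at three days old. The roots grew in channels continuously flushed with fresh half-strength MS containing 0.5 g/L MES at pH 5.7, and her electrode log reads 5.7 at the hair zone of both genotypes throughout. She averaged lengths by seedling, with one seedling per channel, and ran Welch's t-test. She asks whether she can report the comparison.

She can. Such comparisons become misleading on still, weakly buffered agar, where acid from activated roots builds up and shortens their hairs. That situation calls for 10 mM MES plates alongside the standard ones. Here the medium is constantly replaced, and the hairs of both genotypes experienced the same measured pH, so accumulated acid cannot explain a difference. A second buffer strength is unnecessary. Her seedlings were matched in age and correctly treated as replicates, so she should report the difference in means with its confidence interval and the growth conditions.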